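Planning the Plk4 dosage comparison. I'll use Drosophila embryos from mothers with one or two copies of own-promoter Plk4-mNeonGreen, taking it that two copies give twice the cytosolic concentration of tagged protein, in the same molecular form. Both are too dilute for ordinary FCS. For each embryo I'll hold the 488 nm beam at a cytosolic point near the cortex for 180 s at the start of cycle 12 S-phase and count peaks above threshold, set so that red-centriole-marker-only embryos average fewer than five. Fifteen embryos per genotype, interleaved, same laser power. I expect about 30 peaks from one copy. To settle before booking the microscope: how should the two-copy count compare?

Thirty peaks in 180 s is one every six seconds, whereas a diffusing protein crosses the focus in roughly milliseconds. Could signals merge and flatten the response? Even at double the concentration, events are far too sparse for that to matter. Background is also small, at fewer than five of the 30 peaks. With the same molecular form and laser power, each passage is equally likely to cross threshold, so real peaks should double from 25–30 to 50–60. I expect about 55–60 total peaks from two copies, or twice the one-copy count after background subtraction. Fifteen embryos per genotype should resolve that comfortably, so I can book the microscope.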